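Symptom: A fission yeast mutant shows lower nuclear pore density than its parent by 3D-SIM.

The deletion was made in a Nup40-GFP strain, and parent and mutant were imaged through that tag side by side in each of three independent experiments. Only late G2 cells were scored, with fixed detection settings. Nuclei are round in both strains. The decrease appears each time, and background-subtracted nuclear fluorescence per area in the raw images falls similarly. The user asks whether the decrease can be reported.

Pore counts depend on which nucleoporin carries the tag, and matching brightness or subcomplex does not remove that dependence. This matters when conditions carry different markers, or when a baseline is borrowed from a differently tagged strain. Here both strains carry Nup40-GFP and were imaged together, so an offset between markers cannot explain the decrease. The ordinary comparison with the parent is right, and no new baseline is needed.

Action: Divide each nucleus's spot count by its convex hull area, which is a reasonable surface estimate for round nuclei. Divide each density by the parental mean from the same experiment, and present the ratios for all three experiments. Scoring only late G2 cells has already dealt with the rise in pore number through interphase. The accompanying fall in fluorescence supports a real decrease, since clustering alone would tend to reduce the spots while leaving fluorescence per area unchanged.

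Report that the mutant has lower pore density, as measured with Nup40-GFP. If absolute values are quoted, note that merging of close neighbors makes them underestimates.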